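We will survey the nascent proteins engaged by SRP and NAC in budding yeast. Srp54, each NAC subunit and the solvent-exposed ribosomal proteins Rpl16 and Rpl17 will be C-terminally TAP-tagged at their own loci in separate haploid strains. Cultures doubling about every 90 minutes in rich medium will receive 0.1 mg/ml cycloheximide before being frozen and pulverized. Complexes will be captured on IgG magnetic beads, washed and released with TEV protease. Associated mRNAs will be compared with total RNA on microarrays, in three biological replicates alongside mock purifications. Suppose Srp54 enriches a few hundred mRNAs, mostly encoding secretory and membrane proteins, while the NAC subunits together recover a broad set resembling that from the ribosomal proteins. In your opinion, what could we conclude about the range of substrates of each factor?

I picture a nascent chain emerging from a ribosome in a rapidly growing cell. NAC is probably already near the exit tunnel, and SRP binds tightly if a hydrophobic targeting signal appears. Cycloheximide then halts elongation, and freezing holds the complex until extraction.

Could the tags keep these factors off ribosomes? Each tagged gene is the only copy at its locus, and losing SRP function slows yeast severely, so a 90-minute doubling is reassuring. Growth tells me less about NAC, which is dispensable, or ribosomal proteins with paralogues. But a detached factor should recover something resembling the mock. Selective recovery of secretory messages and broad recovery above mock would make serious tag interference unlikely.

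During arrest and washing, the chain has extra time to gain or lose a partner. That could shift borderline substrates, but I see no reason for exchange in a cold, diluted extract to create the whole contrast between the factors.

Finally, the chain reaches the bead as part of a polysome, where one bound factor can bring down the entire message. Since NAC binds ribosomes directly, recovery does not prove contact with every chain. Its position at the tunnel exit still makes this a reasonable survey of the chains it encounters.

I would conclude that SRP is selective, engaging ribosomes making a few hundred mainly secretory and membrane proteins, whereas the NAC subunits collectively associate with ribosomes making most translated proteins. That supports a specialized range for SRP and a broad one for NAC, with direct contact for any individual chain left to crosslinking.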